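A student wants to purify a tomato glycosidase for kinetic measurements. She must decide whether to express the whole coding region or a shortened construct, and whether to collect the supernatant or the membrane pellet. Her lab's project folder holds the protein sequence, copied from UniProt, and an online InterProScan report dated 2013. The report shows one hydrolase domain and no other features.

**1. What should she do before ordering primers?**

She should run TMHMM and SignalP directly on the sequence, after checking its ends against homologs and transcripts. Until then, its membrane status is undetermined. An overlooked anchor could send her enzyme into a pellet she meant to discard.

**2. Why does the saved report not settle this?**

The service of that period could return domains while leaving out helices for queries identical to UniProt entries. It probably served stored matches that excluded licensed predictors, even with every application selected. Changing one residue restored the predictions. This is a practical observation of unknown frequency, but she can test any version she uses by submitting a known UniProt membrane protein both unchanged and altered.

**3. How should the new predictions guide her construct?**

A C-terminal helix beyond the hydrolase domain argues for trimming that anchor or purifying from membranes. An N-terminal helix may instead be a signal peptide. If the complete protein has no anchor, she can treat it as predicted soluble and plan accordingly.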